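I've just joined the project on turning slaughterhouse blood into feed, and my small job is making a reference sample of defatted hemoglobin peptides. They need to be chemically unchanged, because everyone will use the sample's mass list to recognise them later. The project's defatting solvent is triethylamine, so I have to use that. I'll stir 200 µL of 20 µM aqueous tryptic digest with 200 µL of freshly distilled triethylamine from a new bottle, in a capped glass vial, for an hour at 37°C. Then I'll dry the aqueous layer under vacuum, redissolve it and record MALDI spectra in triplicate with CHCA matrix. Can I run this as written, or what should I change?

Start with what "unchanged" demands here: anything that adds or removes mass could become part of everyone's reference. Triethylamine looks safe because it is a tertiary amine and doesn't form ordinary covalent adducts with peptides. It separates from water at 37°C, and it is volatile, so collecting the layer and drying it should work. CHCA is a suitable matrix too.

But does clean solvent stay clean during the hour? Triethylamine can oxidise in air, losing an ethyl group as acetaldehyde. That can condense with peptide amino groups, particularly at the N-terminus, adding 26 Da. And is the solvent free of it even at the start? You have 4 nanomoles of digest against 1.4 millimoles of triethylamine, so a few parts per million would supply one aldehyde per peptide. Distillation reduces an impurity without guaranteeing that level, and excluding air would do nothing about what is already there.

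The arithmetic shows a risk but gives no yield. It took experiments to show, on evidence that is still limited, that freshly distilled trialkylamines can retain enough aldehyde to give visible adducts. Your triplicates would simply repeat those masses, whereas digest that never met the solvent would expose them.

Since the reaction needs a primary amino group, you can offer the aldehyde a sacrificial one in great excess. That should also catch any formed during the hour.

Change the solvent preparation, or some peptides will probably gain 26 Da. Mix 10 µL of n-propylamine into your 200 µL of distilled triethylamine and wait 20 minutes at room temperature before adding digest. Then extract and dry as planned, and compare masses and isotope patterns with an unexposed aliquot before releasing the list.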